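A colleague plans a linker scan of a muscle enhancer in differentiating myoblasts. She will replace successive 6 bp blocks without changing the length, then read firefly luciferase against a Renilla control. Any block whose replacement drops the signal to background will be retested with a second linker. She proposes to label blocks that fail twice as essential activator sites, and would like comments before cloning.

The second linker guards against an unlucky sequence, but two failures do not show that the enhancer needs the block. The mouse Shh limb enhancer is silenced by different substitutions at a site that it can lose by truncation while still driving a reporter. Her enhancer should be checked for the same behavior.

For each hit, she should add two nested truncations past the block, or a regional deletion with its spacing change noted. These belong on the same plates as the linkers and the intact enhancer.

If a deletion stays active, and if the leading explanation applies, her linkers are creating a faulty patch that stops the remaining sequence from working. She should follow up by reversing that segment with and without a linker, at more than one pair of breakpoints. She should also mutate flanking sites alone and with the linker, especially when reversal restores nothing. If the block instead recruits an activator that holds off a repressor, those changes could raise the signal. Dispensability for a distant gene needs an edit at the native locus.

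I would approve the plan once the deletions are included.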